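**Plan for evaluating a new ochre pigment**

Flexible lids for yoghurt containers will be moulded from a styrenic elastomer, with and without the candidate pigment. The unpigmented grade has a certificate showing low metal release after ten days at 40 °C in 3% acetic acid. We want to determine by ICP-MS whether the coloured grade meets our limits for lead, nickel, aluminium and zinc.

Both grades will spend ten days at 40 °C in 3% acetic acid and, using separate pieces, in 50% ethanol. Each liquid will have duplicates and elastomer-free blanks.

Repeating only the certificate's test could produce a false pass. Some elastomers lose far more lead or nickel to ethanol, with lead occasionally more than 100-fold higher, while acid remains more severe for other formulations and elements.

Once blanks prove clean and duplicates consistent, we will take the larger of the two liquids' values for each element. The coloured grade will be accepted only if all four comply.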